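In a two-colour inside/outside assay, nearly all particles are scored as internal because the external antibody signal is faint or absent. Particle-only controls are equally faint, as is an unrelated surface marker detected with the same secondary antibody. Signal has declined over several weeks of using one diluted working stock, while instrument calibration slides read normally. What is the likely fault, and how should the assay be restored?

The diluted secondary antibody has most likely deteriorated. It is the reagent shared by both failing stains, and normal calibration slides argue against the instrument. Dilute antibody loses activity through adsorption, microbial growth and light exposure, so external particles go unstained and are scored as internal.

- Confirm this by staining particle-only controls with the old stock and a fresh dilution side by side, at identical settings, with a no-primary control. About 2 to 5 µg/mL is a usual starting point.
- If the fresh dilution is also faint, try a new vial or lot, made up in fresh buffer.
- Once signal returns, titrate the antibody and reset the threshold. Nearly all particles should score as external in particle-only samples and on cells kept at 4 °C.
- From then on, dilute on the day of use and store the concentrate dark, as the supplier directs, avoiding repeated freezing and thawing.

Runs from the period of decline will overestimate uptake, and lowering the cutoff cannot recover absent signal. Retained fixed samples may be worth restaining if they were never permeabilized, although fixation alone can make membranes leaky, so repeat the important experiments. Logging the particle-only intensity on each run will catch any future drift early.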